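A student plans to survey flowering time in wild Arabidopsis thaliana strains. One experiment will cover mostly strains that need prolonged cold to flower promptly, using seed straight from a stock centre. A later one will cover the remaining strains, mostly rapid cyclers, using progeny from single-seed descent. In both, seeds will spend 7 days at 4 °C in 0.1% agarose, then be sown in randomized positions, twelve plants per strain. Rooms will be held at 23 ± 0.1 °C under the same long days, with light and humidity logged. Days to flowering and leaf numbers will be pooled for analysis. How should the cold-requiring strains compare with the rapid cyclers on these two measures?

The comparison depends first on whether the cold-requiring strains receive enough cold to lose their delay. Seven days at 4 °C mainly breaks seed dormancy and synchronises germination. Imbibed seeds can be vernalised, but substantial silencing of the floral repressor FLC generally takes several weeks. One week may advance some strains slightly, but strong winter annuals will remain largely unvernalised at 23 °C, while long days will promote early flowering in the rapid cyclers.

Besides genotype, the groups differ in seed source and experimental run. These effects do not cancel on pooling, because each group lies mostly within one run, and randomising positions only protects comparisons within a run. Seed age and maternal environment can alter germination and early growth, while lamps or compost can change between experiments. To erase or reverse the comparison, however, such effects would have to amount to weeks of growth and tens of leaves. With shared stratification, matched day length and tight temperature control, a rough expectation is a few days and a few leaves. That could disturb the ranking of similar strains across runs, but is far too small to explain the group difference. A few strains grown in both runs would measure the offset if finer comparisons are wanted.

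The cold-requiring strains should therefore flower considerably later and with many more leaves, since they keep producing leaves while the floral transition is delayed. As rough estimates, rapid cyclers should flower in three to five weeks with 8–20 leaves, whereas strongly cold-requiring strains should take two months or more and often exceed 40 leaves, with some intermediate strains between them. Any plants still vegetative at the end should be recorded as flowering later than that date, rather than dropped. The pooled contrast can reasonably be read as predominantly genetic.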